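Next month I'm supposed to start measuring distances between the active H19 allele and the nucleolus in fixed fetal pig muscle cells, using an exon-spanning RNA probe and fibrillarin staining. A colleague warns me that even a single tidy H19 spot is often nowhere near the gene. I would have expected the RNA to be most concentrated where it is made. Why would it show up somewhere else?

**Best answer:** Your colleague is right. In that tissue, some three quarters of single H19 spots are away from both loci, occasionally by more than 2 µm. The best bet is that the RNA leaves the gene and piles up elsewhere, though the probe might be binding something else or the signal might shift during preparation. Such spots cannot locate the allele. Try an intron-only probe, and use RNA–DNA FISH to check that its spots are RNase-sensitive and adjoin the locus about as often as IGF2's do. Until a tag passes, report only RNA-to-nucleolus distances.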